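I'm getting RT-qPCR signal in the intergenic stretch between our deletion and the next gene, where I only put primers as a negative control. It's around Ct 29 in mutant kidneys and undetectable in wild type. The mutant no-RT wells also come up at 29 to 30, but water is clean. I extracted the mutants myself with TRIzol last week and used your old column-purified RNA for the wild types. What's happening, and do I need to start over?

This is almost certainly genomic DNA in your mutant RNA. The signal is just as strong without reverse transcriptase, and clean water argues against contaminated reagents. TRIzol often carries over DNA, so the different extractions would explain the apparent genotype effect.

You needn't start over. Treat the RNA with DNase, remove or inactivate the enzyme, and remake the cDNA. The no-RT wells should then be blank, and if they aren't, repeat the digestion with a column cleanup. If signal remains only with RT, you may have a real transcript, perhaps one running on because the deletion removed its terminator. In that case, use strand-specific RT-PCR in both genotypes to see whether it reaches the next gene.

Before comparing genotypes, extract matched wild-type kidneys with the same TRIzol and DNase protocol, since method and storage can skew your other genes too. Leave some aqueous phase behind to avoid the interphase, and keep those intergenic primers as a DNA check.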